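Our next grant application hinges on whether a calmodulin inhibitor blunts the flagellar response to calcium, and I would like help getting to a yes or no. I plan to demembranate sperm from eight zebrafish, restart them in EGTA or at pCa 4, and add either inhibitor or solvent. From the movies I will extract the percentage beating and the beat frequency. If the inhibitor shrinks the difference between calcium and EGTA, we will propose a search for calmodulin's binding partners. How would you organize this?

Your decision needs solvent controls that beat in calcium, and that depends heavily on ATP. In demembranated zebrafish sperm, raising ATP above 50 µM speeds the beat in EGTA but reduces the fraction that reactivate. The loss is greater at pCa 4, where 150–200 µM can stop beating entirely. If you picked ATP for a brisk EGTA control, you could end up with no calcium frequency against which to judge the inhibitor.

1. Make a buffer of 30 mM HEPES-NaOH at pH 7.2, 5 mM magnesium sulfate, 1 mM DTT and 50 mM potassium acetate.
2. Suspend each male's sperm in 5 µl PBS. Transfer 1 µl to 20 µl of buffer with 0.1 mM EGTA and 0.5% NP-40. Hold it on ice and finish within an hour of collection.
3. With the first preparation, add 1 µl of suspension to 10 µl portions of buffer containing 0.5% NP-40, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM calcium chloride. Cover 50, 100, 150 and 200 µM ATP in each. The ADP makes frequencies in EGTA less variable.
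4. Film by phase contrast at 100 frames per second, score fraction beating and frequency, and fix one ATP level that works in both solutions. Expect this to be 50 µM.
5. At that level, split each male's sperm four ways: EGTA and calcium, each with inhibitor or matched solvent.
6. For each male and each measure, subtract the EGTA value from the calcium value, then compare that difference with and without inhibitor. Count still cells in the fraction, but take frequencies only from beating cells.

Plan the eight males around 50 µM ATP with 50 µM ADP, accepting the slower beat. Propose the binding-partner search if the inhibitor consistently narrows the calcium difference while leaving beating in EGTA largely intact.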